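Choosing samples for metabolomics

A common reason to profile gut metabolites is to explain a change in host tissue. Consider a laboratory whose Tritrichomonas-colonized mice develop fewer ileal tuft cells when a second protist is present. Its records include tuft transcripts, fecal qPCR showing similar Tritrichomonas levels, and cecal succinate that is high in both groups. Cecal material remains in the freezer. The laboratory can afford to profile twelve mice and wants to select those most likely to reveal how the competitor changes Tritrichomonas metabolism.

The customary design pairs animals by fecal load, which can leave them badly mismatched in the cecum. The resident population may decline without any drop in shedding, and metabolites that merely reflect protist abundance will then look like metabolic reprogramming. High succinate offers no reassurance, because it can persist despite a weaker tuft response.

Selection should therefore begin with cecal qPCR. Extract DNA from roughly 150 mg per animal, with bead-beating on either side of five minutes at 95°C, and quantify ribosomal DNA against purified amplicon. Express the result as copies, since genome content varies with life stage. Ileal contents amplify too inconsistently for matching.

Next, regress tuft expression on cecal burden, group and sex. If a group difference survives, choose six same-sex pairs with similar cecal burdens. If the groups share a line, the money may be better spent asking why the population fell. If their burdens do not overlap, these animals cannot separate the explanations.

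The link with burden rests on limited correlational evidence and does not exclude metabolic change, so inspect it in each new cohort.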